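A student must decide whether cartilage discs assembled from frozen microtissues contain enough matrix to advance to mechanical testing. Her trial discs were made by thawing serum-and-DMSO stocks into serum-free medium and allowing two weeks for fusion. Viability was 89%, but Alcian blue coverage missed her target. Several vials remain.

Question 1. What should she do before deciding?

She should rebuild the discs, removing DMSO before lowering protein. Using warm solutions, she washes each 1 mL vial in 10 mL of DMSO-free 90% serum, soaks for five minutes each in 50% and 10%, then washes into serum-free medium.

Question 2. Why might her first discs mislead?

Abrupt protein loss presumably kills surface cells. Overall viability stays high, yet those surfaces become lasting glycosaminoglycan-poor seams.

Question 3. How can she check?

Evidence is preliminary, so she should compare dead-cell location and seams across both washes and never-frozen controls.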